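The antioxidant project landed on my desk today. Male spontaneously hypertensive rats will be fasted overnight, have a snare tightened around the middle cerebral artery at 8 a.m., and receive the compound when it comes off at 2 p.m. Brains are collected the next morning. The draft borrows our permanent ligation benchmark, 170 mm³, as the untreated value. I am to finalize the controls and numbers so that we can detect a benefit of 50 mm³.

That schedule means six hours of occlusion followed by reflow, so 170 is probably the wrong baseline. In these rats, release at 2 to 4 hours gives about the permanent volume, but reopening at 6 hours can enlarge the infarct by half. I should anticipate about 255 mm³. A real 50 mm³ benefit would leave 205, and the draft would call the antioxidant harmful.

First, I will fix the controls. The drug gets judged against vehicle animals reopened at the same six hours. A concurrent permanent group shows what reopening adds, and shams show what surgery does.

Second, I will pilot the untreated conditions. The evidence for this overshoot is narrow and other laboratories' experience varies. Any switch to five or seven hours, or to another strain or occlusion method, needs its own pilot.

Third, I will size the groups. For 80 percent power at a two-sided 5 percent level, n is about 16 × (SD / difference)² + 1. Starting with an SD of 45 gives 16 × (45/50)² + 1, or 14 each before exclusions. The pilot will update that SD.

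Fourth, I will keep anesthesia and food access alike across groups and measure glucose before release, because it climbs if fasted rats eat between surgeries. I must see each released artery refill. Every brain comes out 24 hours after occlusion onset.

Fifth, I will sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Swelling gets its own column, as contralateral divided by ipsilateral hemisphere size, with values below 1 indicating edema. The overshoot should survive this correction.

Finally, if late vehicle infarcts exceed permanent ones, I will check for greater swelling and clean shams before suspecting technique. If they match, I will verify reopening. Residual edema may still contribute, so my conclusions will stop short of long-term tissue loss.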